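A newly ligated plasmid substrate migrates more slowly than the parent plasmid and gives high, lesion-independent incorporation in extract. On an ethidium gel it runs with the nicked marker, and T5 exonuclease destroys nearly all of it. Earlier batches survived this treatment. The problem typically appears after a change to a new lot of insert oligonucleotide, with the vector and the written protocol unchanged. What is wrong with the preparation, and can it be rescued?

Most likely the new oligo lacks a 5′ phosphate. Ligase can then seal its 3′ end but not its 5′ end, leaving a nicked circle. That explains the mobility, the T5 sensitivity and the background, since extract starts synthesis at the nick whether or not a lesion is present. Check the order and the supplier's mass data, as the modification is easily dropped on reordering. If you phosphorylate it yourself, suspect the kinase step, including inhibition by ammonium salts carried over in the new lot.

It can usually be rescued, provided you use material that has not seen T5. Clean up the DNA and incubate it in fresh T4 ligase buffer, which supplies 1 mM ATP, with about 10 units of T4 polynucleotide kinase per 50 µl for an hour at 37°C. Then add T4 ligase and leave it overnight at 16°C. Kinase works less efficiently at nicks than at free ends, so recovery may be partial.

Test this on a few hundred nanograms first, comparing no treatment, ligase alone, and kinase plus ligase, each with and without T5 on an ethidium gel. Closure only with kinase confirms the missing phosphate. Closure with ligase alone points to failed ligation, usually from old ATP or tired enzyme.

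If neither works, the oligo may be truncated, have the wrong sequence or carry a blocked end, or the lesion may have degraded and broken the strand. Check it by denaturing PAGE and mass spectrometry, and run a ligation with the old lot alongside if any remains. Those defects generally mean rebuilding with a replacement oligo, ordered phosphorylated and PAGE or HPLC purified.

Once the rescue works, scale it up, remove the remaining nicked DNA with T5, and clean up again. Before using the batch, confirm that the appropriate glycosylase, plus AP endonuclease if needed, nicks it, and that a lesion-free control prepared the same way gives low incorporation.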